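How much do people slow down when a practiced sequence of button presses suddenly changes? Average the whole block and you probably underestimate the jolt, because they begin adapting within a few repetitions. One number covering unlike responses can make a strong effect seem mild.

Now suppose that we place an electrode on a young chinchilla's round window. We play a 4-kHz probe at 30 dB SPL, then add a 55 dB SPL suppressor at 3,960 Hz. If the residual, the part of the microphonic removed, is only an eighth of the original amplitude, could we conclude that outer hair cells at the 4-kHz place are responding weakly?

Again we have one number for unlike responses, with positions along the cochlea replacing successive trials. Here the loss goes beyond dilution. Phase changes rapidly across the probe's traveling-wave peak, so some currents rise while others fall. An eighth, or 18 dB down, is what healthy ears give, even those with obvious ripples in the microphonic spectrum. We would be calling normal cells feeble.

A psychologist can split the block afterwards, but our sum is formed before it reaches the wire, so we must change the stimulus. Keep the suppressor near 4 kHz, since it determines the place tested, and lower the probe to about 1.9 kHz. Those cells now work nearly in phase, and a healthy residual should be only about 8 dB down. Assess them with that pair.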